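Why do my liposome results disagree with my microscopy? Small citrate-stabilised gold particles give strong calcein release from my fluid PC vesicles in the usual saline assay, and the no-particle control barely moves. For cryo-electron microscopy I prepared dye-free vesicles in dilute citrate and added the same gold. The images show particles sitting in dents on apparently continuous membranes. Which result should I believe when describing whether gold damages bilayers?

Calcein release data arise when concentrated, self-quenched dye escapes from vesicles and brightens on dilution. That concentrated interior needs an osmotic counterweight, usually external NaCl. Your fluorescence experiment therefore exposed the membrane to gold plus salt, while your imaging experiment left the NaCl out.

Both observations may be right. Citrate gold can bind and deform PC bilayers with almost no leakage in low salt, yet cause rapid release around 100 mM NaCl. Your quiet control cannot reveal this, since it lacks one of the two necessary ingredients. Images can also miss brief defects, so test the explanation directly.

Start with one batch of vesicles holding 50 mM calcein in 3 mM citrate, and exchange the outside solution for buffered sucrose by size exclusion. Measure the osmolarity of the solution you loaded. Bring a sucrose medium and an NaCl medium to that value, with buffer and pH unchanged.

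Now make the comparison that matters most: record release over time in each medium, with and without gold, at a constant dose per lipid. Also try buffer with neither osmolyte, including a gold-free sample for osmotic leakage, to see whether sugar is shielding the bilayer.

Finish every run with Triton. Percentage release for a reading F is 100 × (F − Fblank)/(FTriton − Fblank), using the lysed signal and the blank belonging to that medium. Verify that gold does not dim free calcein. Then examine binding and aggregation in both media by microscopy, light scattering and the plasmon peak.

If dye escapes only in NaCl, describe the leakage as salt-dependent, and your observations are reconciled. If it escapes in sucrose too, added salt is not required.

Be cautious about the reason. Ions might stiffen the bilayer so that adsorption creates defects, or aggregation might contribute, but neither explanation is established. Evidence across particle sizes and salt levels is also thin.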